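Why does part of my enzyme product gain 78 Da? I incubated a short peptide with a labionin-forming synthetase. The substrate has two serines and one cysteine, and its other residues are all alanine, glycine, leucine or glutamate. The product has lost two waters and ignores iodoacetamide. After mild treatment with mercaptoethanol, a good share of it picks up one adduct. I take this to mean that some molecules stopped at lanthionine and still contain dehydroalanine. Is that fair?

Yes, that is fair. The reading becomes unsafe when a dehydrobutyrine (Dhb) sits inside the ring next to the central labionin residue. Cyclization can activate that Dhb so strongly that correctly formed product is mostly labeled within five hours. However, Dhb comes from threonine, and your substrate has none. Both water losses therefore came from serines, and a finished labionin would consume both resulting alkenes. Since the cysteine is no longer free, a single adduct points to lanthionine plus dehydroalanine. Go ahead and assign the reactive material that way.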